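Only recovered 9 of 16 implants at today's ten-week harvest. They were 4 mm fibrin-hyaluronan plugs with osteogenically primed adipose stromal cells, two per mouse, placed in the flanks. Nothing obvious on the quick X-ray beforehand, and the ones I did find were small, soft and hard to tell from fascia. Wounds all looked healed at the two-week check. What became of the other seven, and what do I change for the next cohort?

Most likely they resorbed. Fibrin-hyaluronan can disappear within weeks, and your small, soft survivors suggest little bone formed. Some may be hidden in fascia, while extrusion is unlikely with healed wounds.

If you still have the carcasses, transilluminate the reflected skin and fix both implant sites. Micro-CT, von Kossa and H&E on the recovered plugs will distinguish sparse mineral from scar.

Next time:

1. Mix in 20 to 40 mg of HA/TCP granules for persistence and X-ray visibility, with cell-free controls.
2. Make snug pockets and mark each with a nonabsorbable suture.
3. Pilot a few mice, scanning at two, four and eight weeks.
4. Include 2 to 5 µg BMP-2 as a positive control, since primed adipose cells alone form bone unreliably. If only those ossify, add it routinely.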